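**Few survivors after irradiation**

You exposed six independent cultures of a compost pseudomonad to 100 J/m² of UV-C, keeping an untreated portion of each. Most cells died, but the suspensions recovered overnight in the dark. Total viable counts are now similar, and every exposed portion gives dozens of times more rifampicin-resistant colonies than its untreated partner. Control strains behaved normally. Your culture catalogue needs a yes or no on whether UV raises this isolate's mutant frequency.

**Action:** Calculate induction from the plates you already have. Correct the counts for dilution and plated volume, and divide resistant cells by viable cells for each portion. Divide the median exposed frequency by the median untreated frequency. Apply a rank-based test, correcting for multiple comparisons if you are scoring several isolates. If it supports the increase, enter "yes" together with the induction, dose and survival.

**Why this is enough:** Heavy killing matters when a large dose produces little or no apparent response. Potential mutants may then have died, with overnight recovery disguising the loss, and that can happen even in bacteria well supplied with the error-prone polymerase Pol V. Such a result needs retesting at a few J/m² before anyone interprets it. Your exposed portions all show a large increase, so there is no negative to explain, and the catalogue entry needs no further exposures.

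**Scope:** The value applies to 100 J/m² and may be below the isolate's strongest response. Naming the polymerase responsible would take genetic evidence.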